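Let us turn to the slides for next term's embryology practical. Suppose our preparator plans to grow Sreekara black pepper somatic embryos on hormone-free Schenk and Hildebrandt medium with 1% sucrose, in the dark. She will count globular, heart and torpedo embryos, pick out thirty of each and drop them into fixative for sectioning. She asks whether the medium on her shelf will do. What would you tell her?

Some of you will have paused at sucrose, so recall exactly where it causes trouble. When black pepper embryos are converted into plantlets in liquid containing 3% sucrose, the taproots come out weak, and something like half the plants die in hardening, even with a rooting passage. For that job we use 3% glucose, which gives thick, branching taproots and lets nearly all survive direct potting.

Now look at where her material ends up. It goes into fixative while it is still at the embryo stage. She has no plantlets to root and nothing to keep alive in soil. All she asks of the culture is that it make more embryos, and 1% sucrose is the right medium for that. Indeed, in 3% glucose they would barely multiply.

So tell her to use what is on the shelf. She should grow the cultures on 1% sucrose in darkness at 25°C, collect her thirty embryos at each stage, and fix and section them in the ordinary way.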